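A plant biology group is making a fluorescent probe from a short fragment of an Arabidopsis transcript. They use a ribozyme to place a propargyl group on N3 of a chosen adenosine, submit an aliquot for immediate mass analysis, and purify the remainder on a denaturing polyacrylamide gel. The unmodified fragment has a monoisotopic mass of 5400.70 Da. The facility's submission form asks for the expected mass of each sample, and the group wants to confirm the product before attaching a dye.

Question 1. Which masses belong on the form, and why do they differ?

Answer. Enter 5438.72 Da for the crude aliquot and 5428.73 Da for the purified RNA, and submit the 5400.70 Da fragment as a control. Propargylation adds 38.02 Da, but at N3 it also exposes C2 to attack by water. The ring opens to a formamide at +56.03 Da, or 5456.73 Da. Loss of the formyl group then gives an aminoimidazole at +28.03 Da. After gel purification, this conversion appears essentially complete. Predicting a simple adduct would put the answer 10 Da too high, and stopping at the formamide would put it 28 Da too high.

Question 2. If the purified sample does read 5428.73 Da, how can the group establish that it is usable?

Answer. They should first compare it with the crude spectrum. A 10 Da decrease supports ring opening and deformylation, although the purified spectrum alone might suggest two methyl groups, formylation or a broken alkyne. They should then perform a small copper-catalysed reaction with biotin azide and look for a gel shift, because the aminoimidazole still clicks. If doubt remains, they can analyse a nucleoside digest by positive-mode LC-MS, extracting m/z 296.13 for the final product, 324.13 for the formamide and 306.12 for the intact adduct. Persistent 306.12 calls for retention comparisons with the stable N1, N6 and 2′-O isomers. The 260 nm trace may show only a reduced adenosine peak, since the product apparently absorbs weakly and can elute with guanosine.

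Question 3. Would one product also be expected with another alkyl group or a spin-column cleanup?

Answer. That cannot be assumed. N3-methyl and N3-allyl adducts convert only partly, so mixtures should be allowed for. The pathway is inferred, and neither its speed nor the responsible purification step is known. After a different cleanup, the group should search at the alkyl increment Δ, at Δ + 18.01 and at Δ − 9.98 Da, and report what is present.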